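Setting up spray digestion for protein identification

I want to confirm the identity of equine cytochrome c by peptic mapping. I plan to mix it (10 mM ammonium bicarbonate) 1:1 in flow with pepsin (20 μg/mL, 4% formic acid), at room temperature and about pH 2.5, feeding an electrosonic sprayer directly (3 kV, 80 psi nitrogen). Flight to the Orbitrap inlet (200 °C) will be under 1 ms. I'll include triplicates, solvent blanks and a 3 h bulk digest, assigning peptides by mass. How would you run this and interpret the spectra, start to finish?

Rapid digestion needs an accessible substrate, and cytochrome c suits it because it has no disulfides and unfolds readily in acid. Your formic acid overwhelms the bicarbonate, and the resulting 5 mM or so of carbon dioxide should stay dissolved. Digestion may be partial, but identification needs only enough distinctive peptides, whether they form in the line or the spray.

Mass mapping usually relies on trypsin's predictable cuts, whereas pepsin's broader specificity allows more candidate matches. For one known 104-residue protein measured to a few ppm, this should leave only some ambiguous peptides, which you can fragment or exclude. Mapping also assumes unmodified chains, while this protein has an acetylated amino-terminal glycine and haem covalently attached at Cys14 and Cys17. Acid will not release that haem, so omitting these modifications would cost you amino-terminal coverage, although the rest would still match.

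I would start with roughly 10 μM protein and a few μL/min per channel. Record solvent and pepsin-only blanks, then protein against acid without pepsin, which should deconvolute to about 12,360 Da. Add pepsin, adjust the spray distance for a stable peptide signal, and hold it fixed for your triplicates. Run the bulk digest last to limit carryover. If peptides are scarce, add a delay loop giving about a minute of contact.

Deisotope the spectra and search the mature equine sequence with nonspecific cleavage at about 5 ppm, including pepsin and decoy sequences. Allow for acetylation (+42.011 Da) and haem (about +616.18 Da, checking iron's charge and isotope pattern). Expect overlapping peptides alongside residual intact protein, with shorter products in the bulk digest. Reproducible, broad coverage plus the intact mass will confirm identity, and MS/MS of a few peptides covering horse-specific differences will secure the species assignment.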